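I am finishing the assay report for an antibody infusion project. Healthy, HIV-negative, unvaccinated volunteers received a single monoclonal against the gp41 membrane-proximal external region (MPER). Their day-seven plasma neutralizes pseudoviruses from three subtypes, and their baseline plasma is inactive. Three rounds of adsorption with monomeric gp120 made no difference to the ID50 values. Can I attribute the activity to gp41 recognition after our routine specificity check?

Most people would start with MPER peptide competition, and that is right here. Divide the ID50 with control peptide by that with MPER peptide, and accept consistent ratios above two across your HIV-1 strains.

In infected donors, N332-glycan antibodies can also survive gp120 adsorption. How often varies between laboratories, so with those donors you should check adsorption against single and double glycan knockouts in several strains. Your volunteers acquired their activity from one known gp41 antibody, leaving no unknown response to uncover. Proceed without the knockouts.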